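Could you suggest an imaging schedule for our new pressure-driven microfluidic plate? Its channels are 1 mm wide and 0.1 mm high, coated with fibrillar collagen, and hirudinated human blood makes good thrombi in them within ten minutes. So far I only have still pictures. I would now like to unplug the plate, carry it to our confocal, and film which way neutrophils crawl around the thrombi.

Take the pressure controller to the confocal and film with whole blood still flowing. Healthy neutrophils crawl upstream around growing thrombi. Unplugging the plate or flushing it with buffer slows them and removes that preference, even though the thrombi remain.

Add your dyes directly to the blood and set the wall shear rate γ to 100 s⁻¹. For width w and height h, the flow is Q = γwh²/6, here 10 µL/min. Load 0.3 mL plus dead volume, allow ten minutes for growth, and record twenty more without interruption.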